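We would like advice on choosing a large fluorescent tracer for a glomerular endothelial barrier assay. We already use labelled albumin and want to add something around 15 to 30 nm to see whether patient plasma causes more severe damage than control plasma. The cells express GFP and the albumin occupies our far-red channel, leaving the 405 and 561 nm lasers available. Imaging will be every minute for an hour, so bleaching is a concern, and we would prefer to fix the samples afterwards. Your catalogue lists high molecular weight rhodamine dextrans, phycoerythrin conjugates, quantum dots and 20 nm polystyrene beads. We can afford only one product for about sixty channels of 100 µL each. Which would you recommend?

I'd choose lysine-fixable 500 kDa rhodamine dextran, which is roughly 30 nm across and suits your 561 nm laser. To grade damage by size, you need a tracer that mainly crosses through gaps. Quantum dots bleach less, but streptavidin-coated ones appear to pass through cultured endothelial cells and can outpace albumin-sized proteins even with intact junctions.

Sixty channels need 6 mL, so at a starting concentration of 0.1 to 0.5 mg/mL, allow about 5 to 10 mg including pilots and dead volume. Its broad size distribution blurs the comparison with albumin, so remove small fragments and free dye by ultrafiltration. Sixty frames at low power should cause little bleaching, but confirm this in a pilot. Check for aggregation in both patient and control plasma, and for bleed-through into the albumin channel.

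Any free tracer washes out during fixation, so quantify leakage live, and confirm that you're ordering the lysine-fixable form.

I'd rank the alternatives as follows:

1. PEG-coated, nontargeted quantum dots excite well at 405 nm and barely bleach. They may behave differently from streptavidin dots, but you'd first need to show that healthy monolayers exclude them.
2. Phycoerythrin is bright and uniform, but bleaches readily and is below your size range unless conjugated.
3. Polystyrene beads are photostable, but adsorb plasma proteins and can aggregate, so their size could differ between your groups.

Include a cell-free channel and an EDTA-disrupted monolayer, so you can interpret a lack of leakage.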